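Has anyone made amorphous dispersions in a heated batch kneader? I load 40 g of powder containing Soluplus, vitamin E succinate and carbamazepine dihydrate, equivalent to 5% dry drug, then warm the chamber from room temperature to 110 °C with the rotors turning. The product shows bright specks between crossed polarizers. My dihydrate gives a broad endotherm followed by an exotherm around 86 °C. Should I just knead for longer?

Change the order of addition first. That exotherm suggests your drug becomes disordered as it dries and then recrystallizes. During your warm-up, this can all happen before the polymer is fluid, leaving you kneading ordinary crystals.

For 40 g of dry product, melt 38 g of 70:30 Soluplus and vitamin E succinate at 140 °C. Cool it until a probe in the melt reads about 60 °C. Check torque, and adjust the plasticizer toward 1,000–10,000 Pa·s if needed.

Now add fully hydrated drug straight into the working rotors, so that it is kneaded hard as it dehydrates. You need 2 / (1 − 0.132) = 2.30 g. Keep shear heating well short of the exotherm. This reproduces an extruder's hot melting section, cool side port and immediate kneading block.

The supporting evidence comes from continuous extrusion of one formulation, so establish your mixing time by sampling under the polarizers, and run 2 g of anhydrous drug identically as a control. If specks persist, mix harder from the outset or lower the loading before raising the temperature.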